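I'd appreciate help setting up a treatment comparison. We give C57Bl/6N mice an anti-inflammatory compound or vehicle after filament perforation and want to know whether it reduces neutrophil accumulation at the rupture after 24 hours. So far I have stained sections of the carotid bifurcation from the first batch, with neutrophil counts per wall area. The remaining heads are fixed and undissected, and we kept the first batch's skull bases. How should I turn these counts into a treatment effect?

First establish that the counts come from a rupture. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid, around its sharp bend, before reaching the bifurcation. Your sections may mostly show unpunctured wall, which could hide an effect at the wound.

1. Perforate freshly euthanized pilots with your filament, advancing about 2 mm past resistance. Leave it in and trace its exit from the carotid canal. This matters because the evidence is limited and sites vary between mice, probably also with strain or filament size.
2. In the undissected heads, cut the artery under direct vision, flush with the canal's inner opening. Keep everything through the bifurcation, plus a middle cerebral stump and the proximal anterior cerebral artery.
3. Section from the proximal end and identify a breach bordered by intact vessel on both sides. Check skull-base stumps when it is missing or truncated, including those from your first batch.
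4. Count blind within a fixed distance of each confirmed breach, and compare groups using one value per mouse.

Report sites and unlocated tears by group. Whether site affects outcome is unknown.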